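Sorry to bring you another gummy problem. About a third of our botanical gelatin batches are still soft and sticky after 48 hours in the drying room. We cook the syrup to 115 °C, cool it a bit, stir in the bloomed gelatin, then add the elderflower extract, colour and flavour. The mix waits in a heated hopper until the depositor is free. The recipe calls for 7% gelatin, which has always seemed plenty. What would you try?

My best bet is that the gelatin is degrading while it waits in the hopper. Seven percent is normally plenty, but heat steadily destroys its gelling strength, especially in an acidic mix, and a variable wait would explain why only some batches fail. Cool the syrup below about 90 °C before adding the gelatin, hold at 60 to 70 °C if it deposits cleanly there, and aim to deposit within 30 minutes. Add the extract and any acid at the last moment. If the depositor is busy, hold the syrup before the gelatin goes in.

The next suspect is the extract, whose acidity can vary between lots and whose polyphenols can bind gelatin. See whether the failures follow a lot number, and stir some into warm gelatin solution to look for haze or clumps. If the mix falls below about pH 3.3, buffer it with sodium citrate. If it clumps, try a lower-tannin grade.

The third is excess water. Check for roughly 78 to 80 °Brix at depositing, and if it is low, cut the bloom water or cook the syrup slightly further. Keep the drying room near 20 to 25 °C and 25 to 35% relative humidity, and if you mould in starch, make sure that it is dry.

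To tell these apart, split one batch into portions with and without extract, hold both at your present hopper temperature, and deposit at 0, 30, 60 and 120 minutes. Record pH and Brix, then dry them together. Softening with time points to the hold, and faster softening with extract means it is accelerating the damage. Softness from the start with extract alone implicates it directly. If everything sets, compare water activity in good and bad production gummies, since higher readings in the bad ones point to cooking or drying.

If long waits are unavoidable, make smaller batches or dose the extract and acid inline. I'd only move to a higher Bloom grade or more gelatin after that.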